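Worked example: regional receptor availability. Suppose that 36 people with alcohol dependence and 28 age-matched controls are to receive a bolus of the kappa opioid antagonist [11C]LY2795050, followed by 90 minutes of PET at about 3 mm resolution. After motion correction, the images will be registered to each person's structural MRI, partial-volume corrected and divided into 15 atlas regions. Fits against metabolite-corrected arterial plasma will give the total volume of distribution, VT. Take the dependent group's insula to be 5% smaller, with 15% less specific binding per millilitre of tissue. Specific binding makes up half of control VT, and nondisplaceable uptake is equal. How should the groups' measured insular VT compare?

VT is the sum of nondisplaceable uptake and specific binding. Setting control VT to 1 gives 0.50 for each component. In the dependent group, nondisplaceable uptake stays at 0.50, while specific binding falls to 0.50 × 0.85 = 0.425, for a total of 0.925.

A smaller insula could lose more signal through blurring, but a 5% volume loss is under 2% in each dimension if shrinkage is even, and the MRI-based partial-volume correction addresses that small effect. Because VT is expressed per millilitre of tissue, the lost volume does not otherwise enter the calculation.

Measured insular VT should therefore be about 7.5% lower in the dependent group.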